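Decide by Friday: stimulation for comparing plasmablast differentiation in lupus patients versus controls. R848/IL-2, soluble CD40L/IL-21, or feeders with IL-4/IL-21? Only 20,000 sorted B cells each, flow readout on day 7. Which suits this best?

I'd choose soluble CD40L/IL-21. It drives plasmablast formation from both naive and memory cells and is easy to standardise across donors. R848/IL-2 favours memory cells, so choose it if TLR7 responsiveness is your question. Feeders usually give the best survival, but add variability, and their strong stimulus can mask group differences.

Use 96-well round-bottom plates with duplicates of 10,000 cells in 200 µL complete RPMI. Start with 50 ng/mL IL-21 and a multimeric or crosslinked CD40L, typically 0.1 to 1 µg/mL depending on the product. Fill the outer wells with PBS and gently replace half the medium, including stimuli, on day 3 or 4.

On day 7, report live CD27-high CD38-high cells as both percentages and bead-based counts, keeping the CD19 gate generous. Save supernatants for IgG and IgM.

The main trap is starting composition, since lupus samples often contain more plasmablasts and IgD/CD27 double-negative cells. Sort the same subset from everyone, or at least exclude existing plasmablasts and record baseline proportions. Note treatment, and run patients and controls together with the same reagent lots.

Before using patient samples, titrate CD40L on two or three healthy donors at this cell number. If too few survive, switch the whole study to feeders. Pilot those with IL-21 alone too, since adding IL-4 can reduce survival and yield, especially with high CD40L expression.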